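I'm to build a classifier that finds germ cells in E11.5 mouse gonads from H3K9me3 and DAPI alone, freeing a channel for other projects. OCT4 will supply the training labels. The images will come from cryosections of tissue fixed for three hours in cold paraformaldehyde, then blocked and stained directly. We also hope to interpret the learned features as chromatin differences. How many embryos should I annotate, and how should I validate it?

Every image would share one preparation, applied to two kinds of cell. If that preparation weakens detection in only one kind, the error tracks the labels, and testing on more samples made the same way will simply reproduce it.

My model could learn that a nucleus without H3K9me3 is a germ cell. It might score beautifully on held-out embryos, while I mistook its best feature for heterochromatin loss.

These germ cells do retain pericentric H3K9me3, with some reduction. Routine fixation can make it nearly vanish as somatic staining stays normal, conceivably by changing epitope availability. Since more fixation preserves it, I'll alter the slides before annotating anything: a PBS wash, 30 minutes in 4% paraformaldehyde at 37 °C, a rinse and then blocking, with no need for antigen retrieval. The contrast will probably be subtler, so I'll estimate embryo numbers from a post-fixed pilot and hold out whole embryos for testing. Before calling any learned intensity difference biological, I'll confirm it in nuclear spreads from fresh gonads.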